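Fly larvae that stay on yeast contaminated with Erwinia bacteria look indifferent to them. Move the food from plain agar to nutrient agar, however, and they soon leave, probably because the bacteria now have nutrients to make repellents. A seemingly neutral container can decide the result by underfeeding its occupants.

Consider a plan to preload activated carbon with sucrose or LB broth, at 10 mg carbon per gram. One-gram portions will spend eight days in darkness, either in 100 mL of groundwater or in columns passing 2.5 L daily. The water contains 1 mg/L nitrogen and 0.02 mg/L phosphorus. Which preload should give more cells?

The two arrangements offer very different amounts of background nourishment, and growth stops when any essential runs out. The flask resembles plain agar and the column nutrient agar. Expect LB to win in flasks, probably because it carries its own minerals, and so to give a misleading forecast for columns.

Predict from cumulative supply. The sugar calls for about 1.2 mg nitrogen and 0.26 mg phosphorus. The flask offers 0.1 and 0.002 mg, while the column delivers 20 and 0.4 mg. There, on evidence from one groundwater, expect firmly adsorbed sucrose to give several times more biofilm than LB. Choose it for flowing systems, at 24 mg per gram, and harvest around day eight, before the advantage wanes.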